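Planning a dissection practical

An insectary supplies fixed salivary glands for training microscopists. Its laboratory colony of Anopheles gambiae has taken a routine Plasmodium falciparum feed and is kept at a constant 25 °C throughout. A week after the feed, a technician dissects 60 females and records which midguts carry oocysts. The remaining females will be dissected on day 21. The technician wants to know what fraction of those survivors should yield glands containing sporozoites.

Midgut counts arise when parasites from a blood meal cross the gut wall and form oocysts. These must then mature and release sporozoites, which invade the glands. Eventual gland prevalence is therefore oocyst prevalence multiplied by the probability that an established infection completes this passage.

That probability needs its own estimate above 28 °C, where it drops steeply in this laboratory pairing. It may also drop near the cold limit, although the evidence there is weaker. These cages stay at 25 °C, where nearly every oocyst-positive female becomes gland-positive, so the usual reading is right.

Divide the number of positive midguts by 60, attach a binomial confidence interval, such as the Wilson interval, and use this as the expected gland-positive fraction. Multiply it by the expected number of survivors to plan the slides. If half the midguts are positive, for instance, 100 survivors should supply about 50 positive specimens.

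The date is also suitable. Median development takes roughly 111/(25 − 16), or 12 days, so day 21 leaves ample time.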